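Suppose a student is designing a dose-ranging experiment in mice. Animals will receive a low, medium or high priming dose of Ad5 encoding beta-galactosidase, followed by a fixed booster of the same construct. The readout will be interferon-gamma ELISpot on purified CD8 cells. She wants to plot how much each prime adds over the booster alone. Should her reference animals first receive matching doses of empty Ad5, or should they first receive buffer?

**1. Which reference answers her question, and why?**

She needs buffer followed by the booster. In mice, an earlier encounter with Ad5 usually cuts CD8 and antibody responses to what Ad5 subsequently encodes, sometimes to nothing. Empty-vector references would therefore tend to give too few spots, making the primes look more useful than they are.

**2. Wouldn't matching the doses at least preserve the shape of the curve?**

She cannot count on that. Suppression varies with the strength of vector immunity, so each dose of empty Ad5 could shift its reference by a different amount. An apparently rising benefit could partly reflect a sinking reference.

**3. What should she calculate?**

Because the vector's effect differs from lab to lab, she should retain the empty-vector groups as a check. At each dose, she should estimate empty-first minus buffer-first spot counts, with a confidence interval and a two-sided test. Any antibody or protection readout needs its own check, and antibodies occasionally go up. For her main curve, she should plot each primed group's mean minus the buffer-first mean.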